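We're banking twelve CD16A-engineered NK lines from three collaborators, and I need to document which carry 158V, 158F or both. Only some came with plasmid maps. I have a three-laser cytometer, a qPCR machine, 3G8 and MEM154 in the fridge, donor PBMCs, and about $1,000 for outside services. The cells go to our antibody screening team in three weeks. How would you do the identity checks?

I would Sanger sequence the transgene in all twelve lines and use 3G8 to document expression. Maps only tell you what was intended, and MEM154 can mislead on engineered lines. A clearly 3G8-positive V line can look like F, probably because it carries far less receptor than blood NK cells, and a mixture can look like V.

This week, freeze reserve vials, test for mycoplasma and ask each collaborator for the parental line, vector and insert sequence, including any codon optimisation. Extract RNA from about a million cells, treat with DNase and make cDNA. Amplify the coding region on your qPCR machine, ideally with one primer in a transcribed vector or tag sequence so that endogenous CD16 cannot contribute. Where maps are missing, try primers within the coding region. Include parental cells and no-RT controls. Failure in a 3G8-positive line suggests a recoded insert. Avoid standard genomic SNP assays, which can report the host's own alleles.

Sequence in both directions. Twenty-four reads should cost roughly $150 to $300. Position 158 is residue 176 in the precursor, and it is worth checking polymorphic residue 48 and the cleavage-resistant S197P change too. Overlapping peaks at 158 in both reads suggest both alleles, but Sanger can miss a minority below about 15 to 20%. Send ambiguous products and any co-transfected lines for amplicon deep sequencing, since the proportions may be unequal. Distinguishing a mixed culture from cells carrying both alleles may require cloning.

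In week two, stain with titrated 3G8, with a viability dye and no Fc block. Include parental cells and donor CD3-negative, CD56-dim NK cells. Record percent positive and median fluorescence, which is an approximate measure of density because 3G8 binds V somewhat better. MEM154, in a separate tube, is optional. Interpret it, or its ratio to 3G8, only if sequence-verified V and F lines with the same host, culture conditions and similar 3G8 signal separate reproducibly. Even genotyped donors only check the reagent. Trust a clean transgene sequence over weak MEM154 staining, and list any line still lacking sequence as "CD16A-positive by 3G8; residue 158 undetermined."

Spend the remaining money on repeats and STR profiles, remembering that STR cannot distinguish derivatives of one parent. Use week three to thaw a bank vial per line and check recovery. Give the screening team the expression levels alongside the alleles, since both affect apparent antibody potency.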